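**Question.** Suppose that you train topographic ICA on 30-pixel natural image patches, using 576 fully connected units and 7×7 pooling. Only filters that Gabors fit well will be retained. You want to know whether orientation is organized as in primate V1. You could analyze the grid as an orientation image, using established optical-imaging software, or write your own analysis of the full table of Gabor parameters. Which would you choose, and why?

**Model answer.** Unreliable orientation estimates are little concern, since poor fits are excluded.

What matters is that the first option substitutes one coordinate system for another. Clusters carry over reliably only when the two systems agree about which things are close together.

Cortex and visual space agree, thanks to smooth retinotopy. Topographic ICA orders its units by energy correlations, so units viewing one location may lie in remote clusters with orthogonal preferences. The imaging software would report domains that can be absent from visual space, flattering the model.

I would choose the table, because it lets me map orientation at each unit's fitted center and test clustering there. I would form four, five and six orientation classes, and histogram each class's centers in B equal bins, roughly one per unit. With p as each bin's fraction, I would rank D = Σ p log(pB) among 10,000 matched uniform random sets. I expect a typical or low value, either of which counts against primate-like domains. A high value could reflect uneven placement of all centers, so I would check it by shuffling orientations among them.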